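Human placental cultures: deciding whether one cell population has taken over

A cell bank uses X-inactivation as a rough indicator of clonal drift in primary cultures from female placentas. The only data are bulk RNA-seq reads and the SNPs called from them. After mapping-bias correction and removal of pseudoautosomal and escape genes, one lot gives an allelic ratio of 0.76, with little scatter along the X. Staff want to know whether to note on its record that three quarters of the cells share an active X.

Hold the note until the lot's autosomes have been examined. Cells from a second person, such as the mother, could shift allele fractions on every chromosome. Looking only at the X would make this resemble skew, however little the sites scatter.

Rerun the entire workflow on chromosomes 7 and 8, the closest human matches to the X in size, from variant calling onward and with thresholds unchanged. Replace each reference fraction r with x = max(r, 1 − r). Estimate μ in the range 0.5–1 by maximum likelihood from Normal(x; μ, σ) + Normal(x; 1 − μ, σ), using no fewer than ten SNPs per chromosome.

If either chromosome returns 0.60 or above, exclude the lot from this assessment. Its X ratio cannot be converted to a proportion of cells, although the failure does not identify the cause.

If both return less than 0.60, record that approximately three quarters of the cells share an active X. An artifact peculiar to the X remains possible.

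Test the other lots in the same way, which will also show whether this empirical boundary suits your cultures. Balanced autosomes usually give 0.50–0.60.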